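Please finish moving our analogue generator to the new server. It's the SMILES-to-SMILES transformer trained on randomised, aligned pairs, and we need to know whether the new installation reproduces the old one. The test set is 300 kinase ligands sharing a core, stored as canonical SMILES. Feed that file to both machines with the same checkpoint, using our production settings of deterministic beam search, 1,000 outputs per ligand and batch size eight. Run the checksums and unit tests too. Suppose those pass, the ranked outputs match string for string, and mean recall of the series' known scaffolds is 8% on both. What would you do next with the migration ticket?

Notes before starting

The number that catches my eye is 8%. This model learned from randomised, aligned pairs, so the way an input is written influences which parts it copies and which it edits. Canonical strings for 300 ligands sharing a core may present that core in much the same order every time, narrowing the search. Several randomised spellings per ligand might well recover more scaffolds. But the old server gets the same 8% from the same file, and my job is to establish whether the installations agree. Whatever limits recall was there before the move.

Could the agreement be too easy, though? Equal recall alone would tell me little, since different molecules can give the same average. Here I would have 300,000 strings matching in rank order. Deep in a beam that wide, candidates have closely spaced scores, so altered precision or a different attention implementation gets plenty of chances to reorder them. Poor scaffold recovery does nothing to blunt that sensitivity.

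The strongest objection is coverage. A changed tokeniser could mishandle some symbol absent from this kinase series, or a different toolkit version could randomise inputs differently. Yet the checksums and unit tests pass, the checkpoint is identical, and other spellings go through the same embedding and decoding operations. Nothing in the stated production settings involves random enumeration. I would have to invent a fault that spares every check and every output, with no symptom pointing towards it.

Batching could also hide a discrepancy, because padding and tensor shapes affect the arithmetic. That would bother me if I were testing single ligands and deploying something larger. The comparison uses the production batch size and full output count, however, and even leaves a final partial batch of four.

Given those results, I will record the checkpoint, settings and exact match on the ticket and close it as successfully reproduced. I am very confident in that call, and the migration needs no further runs.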